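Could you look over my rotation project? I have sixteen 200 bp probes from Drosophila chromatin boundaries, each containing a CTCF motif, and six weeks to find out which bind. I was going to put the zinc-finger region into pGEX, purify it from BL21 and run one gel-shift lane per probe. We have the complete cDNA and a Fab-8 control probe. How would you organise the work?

Put the complete CTCF coding sequence into pGEX and screen with that. The eleven-finger fragment can give an empty lane with a perfectly good site, so your present design risks discarding boundaries that CTCF does bind. E. coli can supply enough active full-length fusion for all sixteen probes.

Spend the opening weeks on cloning and purification, looking for intact protein with a calculated mass around 120 kDa. Should you see degradation, induce at a lower temperature before considering anything shorter.

Then begin at 0.2 µg per reaction, using a cold 3.5% native gel. Include Fab-8, an unrelated probe and GST by itself. Titrate the protein against any unshifted candidates, and call them negative only if they never move while Fab-8 does.

Make your original construct only if time permits. Support for the difference is qualitative, so I cannot predict how many it would miss, though equimolar reactions would tell you. Where only the long protein shifts a probe, trust that result if the controls are clean. Claims about occupancy in flies will need ChIP.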